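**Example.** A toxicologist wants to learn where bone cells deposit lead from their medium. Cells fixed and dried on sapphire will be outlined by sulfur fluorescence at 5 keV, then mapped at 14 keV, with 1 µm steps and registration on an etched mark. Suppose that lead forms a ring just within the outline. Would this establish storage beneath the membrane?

The inference compares a position measured late with a boundary measured early. Wherever the earlier measurement can deform the sample, an apparent separation in space may really be a change over time.

In this case, the outline scan can shrink the cell, dried though it is, possibly through radiation damage. Lead on the outside would then appear within the old boundary, however well the etched marks agree. The ring therefore would not distinguish storage from surface binding.

Reports of shrinkage are mixed, so the experiment should include its own check. Photograph fresh cells, acquire the 14 keV lead maps first, and acquire brief 5 keV maps last. Then rephotograph, and compare each sulfur edge with the zinc edge recorded alongside the lead. If they differ by over a beam width, judge the ring against the zinc edge or starting photograph.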